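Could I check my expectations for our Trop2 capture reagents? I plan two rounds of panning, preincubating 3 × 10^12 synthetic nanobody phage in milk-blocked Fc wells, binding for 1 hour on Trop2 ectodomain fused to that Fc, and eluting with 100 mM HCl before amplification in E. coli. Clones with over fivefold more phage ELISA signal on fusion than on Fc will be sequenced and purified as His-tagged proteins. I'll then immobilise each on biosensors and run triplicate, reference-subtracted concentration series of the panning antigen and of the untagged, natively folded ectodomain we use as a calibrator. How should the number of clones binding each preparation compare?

The first thing I would weigh is whether Fc binders could pass as Trop2 binders. A well holds roughly 100 ng of Fc, or 10^12 molecules. Even if one phage in 10,000 recognised Fc, that would be only 3 × 10^8 particles, so the depletion surface should not saturate. Transport is more limiting: phage diffuse roughly 0.1 to 0.2 mm in an hour in a well several millimetres wide, so some Fc binders will escape and be amplified.

Your ELISA deals with those survivors, however. An Fc binder should give similar signals on both coatings. To pass, it would need the fusion wells to present over five times more of its epitope, which is unlikely with comparable coating of the same Fc. Clones recognising the fusion junction or plastic-denatured Trop2 could pass, but the junction is a small target beside a folded ectodomain of roughly 28 kDa. Clones needing denatured protein would also tend to fail with both soluble preparations.

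The other consideration is avidity, since the dimeric fusion can bridge neighbouring nanobodies on the sensor. Assuming an association rate of roughly 10^5 per molar per second, a 100 nM binder has a monovalent half-life of about a minute, which is easily measured. A 10 µM binder lets go in about a second and might register only with the fusion. Two rounds can leave some weak clones, but surviving the ELISA washes favours slower dissociation. The untagged ectodomain gives a smaller signal, but is still amply large to detect.

I would expect the counts to be about equal, with most or all clones that bind the fusion also binding the calibrator, and at most an occasional weak or junction-specific exception. Go ahead as planned, taking the calibrator series up to about 1 µM. The fusion may show tighter apparent affinities, so use the calibrator curves to rank your capture reagents.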